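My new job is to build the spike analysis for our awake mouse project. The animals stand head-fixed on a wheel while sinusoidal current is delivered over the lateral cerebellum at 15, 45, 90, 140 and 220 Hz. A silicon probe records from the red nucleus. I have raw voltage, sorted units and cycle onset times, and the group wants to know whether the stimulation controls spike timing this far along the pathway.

My first thought was one vector strength per unit, but the current crosses folded cortex. Purkinje cells with opposite orientations should respond on opposite half-cycles, and their influence converges downstream. Two equal firing peaks 180° apart would give a vector strength near zero, and even a 2:1 split would leave only a third of it.

So I need two scores from each set of N phases θ: R1 = |mean(exp(iθ))| and R2 = |mean(exp(2iθ))|. The second makes opposite phases coincide. I'll accept entrainment when the higher score clears 4.2/√N, a strict threshold that I'll vary and check against false cycle lengths unrelated to the stimulus. I'll label an accepted response two-peaked only when R2 beats R1, because one narrow peak lifts both.

Units can change shape with frequency, so all five conditions get both scores and a histogram. I'll also subtract a moving cycle-averaged artifact template and compare waveforms across phases, since artifacts can imitate paired peaks. Expectations from anesthetized rat thalamus may not transfer to these mice, and the histograms will tell me whether they do.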